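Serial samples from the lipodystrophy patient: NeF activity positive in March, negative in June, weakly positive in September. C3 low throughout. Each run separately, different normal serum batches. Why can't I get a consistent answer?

Most likely the NeF is present throughout and sits near your detection limit, so differences between runs flip the result. Persistently low C3 fits that, although it does not prove it. I would consider these causes in order:

1. The normal serum batches differ. Their complement activity and regulator levels affect the signal, as do day-to-day assay conditions. Make one pool from about ten healthy donors and store single-use aliquots at −80 °C.
2. The June sample was handled differently. NeF is a fairly stable IgG, but sample type matters, and EDTA carryover can suppress convertase formation. Check the tube and storage history, and use purified IgG if they differ.
3. The titer really changed. NeF can fluctuate without C3 recovering, so check for treatment changes too.

The quickest test is to run all three samples together, in duplicate at three dilutions, with one normal serum batch. Include a weak positive, a negative and normal serum alone, and compare numerical activity.

If June turns positive, run variation is the explanation. If it stays negative, test equal amounts of purified IgG from each date, ideally in a convertase stabilization assay. A difference that survives this is probably real.

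For now, report June as not detected in that run, and continue monitoring urine protein, creatinine and blood pressure because of the risk of C3 glomerulopathy.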